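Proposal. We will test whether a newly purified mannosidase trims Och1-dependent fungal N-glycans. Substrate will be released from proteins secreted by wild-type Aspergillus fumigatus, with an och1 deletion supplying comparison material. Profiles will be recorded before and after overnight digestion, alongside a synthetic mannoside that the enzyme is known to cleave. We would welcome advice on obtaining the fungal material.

Review. A dead mannosidase preparation is the predictable objection, and the synthetic substrate already covers it.

My concern is the assumption that an organism carrying a gene will supply its product however it is grown. Activities that depend on an outside signal disappear when culture conditions omit it. Pigment cells offer an example: separated from the skin cells that give them a hormone, they can seem indifferent to an extract that strengthens that hormone's action.

Here any such signal must come from the culture medium. Without it, the wild-type preparation would lack the intended substrate, and the mannosidase could be declared unable to cut something it had never encountered.

This is a real risk if you choose minimal medium for its clean background. Wild-type A. fumigatus yields no detectable Och1-dependent glycans there, whereas it does in Sabouraud broth. Expression probably accounts for this, although the responsible ingredient is unknown.

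Please specify three days at 37 °C in a single batch of Sabouraud, with parallel minimal cultures, and carry sterile broth through the preparation. Add a gpdA-driven complemented strain, which makes these glycans even in minimal medium and so separates an idle pathway from inactive Och1. Begin digestions only after identifying parental peaks that are absent from the deletion and blank and restored in that strain.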